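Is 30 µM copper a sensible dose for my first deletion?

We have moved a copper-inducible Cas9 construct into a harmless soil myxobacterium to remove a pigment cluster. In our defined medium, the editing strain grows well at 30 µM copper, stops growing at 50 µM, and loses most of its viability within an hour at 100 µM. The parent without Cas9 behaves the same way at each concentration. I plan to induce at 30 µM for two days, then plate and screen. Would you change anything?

Your plan is reasonable as it stands.

The thing to ask about a dose taken from growth curves is what stops the growth. When Cas9 is responsible, the parent tolerates far more inducer than the editing strain does. That gap lets you give about five times the arresting dose for one generation and then let the cells recover without inducer, which can reveal activity in weak guides.

Your parent stops growing and dies at the same concentrations as the editing strain, so copper itself sets your limit. Five times the arresting dose would be 250 µM, well beyond a level that already kills quickly. There is no room for such a pulse in this medium.

Go ahead at 30 µM with an uninduced control, leaving out selection for any marker that repair removes. Plate without added copper, and verify candidates by sequencing a PCR product made with primers outside the homology arms. Allow about 3/p colonies for a 95% chance of catching a deletion of frequency p, which is 150 colonies at 2%.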